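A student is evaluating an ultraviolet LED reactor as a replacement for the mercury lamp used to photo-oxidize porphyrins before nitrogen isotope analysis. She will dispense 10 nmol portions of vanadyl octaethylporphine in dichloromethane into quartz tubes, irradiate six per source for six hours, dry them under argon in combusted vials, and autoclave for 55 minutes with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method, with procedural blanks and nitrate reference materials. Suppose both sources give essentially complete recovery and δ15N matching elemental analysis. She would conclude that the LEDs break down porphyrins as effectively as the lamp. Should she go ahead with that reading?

The porphyrin passes through two oxidizing treatments before anything is measured, so I want to know where its ring actually breaks. It first spends six hours under ultraviolet light in dichloromethane, then is dried. Volatile nitrogen fragments could escape under argon, but complete recovery and matching δ15N argue against that. Reagent nitrogen could inflate the yield from only 40 nmol of sample nitrogen, but the procedural blanks should reveal it.

Next, whatever remains, intact or fragmented, spends 55 minutes in hot alkaline persulfate. There are 50 µmol of oxidant for 10 nmol of porphyrin, a 5,000-fold molar excess and, by my rough estimate, fifty times what complete oxidation requires. A molecule untouched by the LEDs could therefore still end up as nitrate. Neither chemiluminescence nor the denitrifying bacteria can tell which step released its nitrogen, and complete conversion gives the correct isotope ratio either way.

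Could the light still be essential? It could, because intact vanadyl octaethylporphine is robust and water-insoluble, and a dried film might resist persulfate unless irradiation first makes it more polar. But nothing in this design shows that. Even if light is needed, one source might finish in thirty minutes and the other in five hours, and they would look identical at six.

I would not yet adopt her reading. I am confident the result supports the complete LED procedure for this compound, but it risks crediting the LEDs with the persulfate's work. I would add foil-wrapped tubes carried through every step, and compare the sources at several shorter exposures by following loss of the Soret band before digestion. If the dark tubes also give full recovery, the nitrate result says nothing about the light sources. If they recover poorly and the bleaching rates are similar, her conclusion is well supported.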